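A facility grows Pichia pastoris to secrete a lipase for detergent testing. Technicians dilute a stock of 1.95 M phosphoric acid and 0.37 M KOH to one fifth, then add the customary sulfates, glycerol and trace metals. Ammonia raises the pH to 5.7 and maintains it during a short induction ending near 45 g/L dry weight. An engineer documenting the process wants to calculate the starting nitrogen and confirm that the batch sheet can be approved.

The starting nitrogen follows from charge balance. Between pH 5.5 and 6, phosphate is mostly singly charged, with a small doubly charged fraction, so each mole of acid consumes about 1.1 moles of base. KOH provides part, and ammonia provides the remainder. With everything in mM, this gives:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

Dry cells are about 8% nitrogen, so each gram requires roughly 6 mmol.

When the final acid concentration is near 80 mM, as in one-fifth basal medium, the reserve covers only about 12 g/L of cells. Sudden, complete proteolysis is then a risk, and about 5 g/L ammonium chloride belongs in the initial charge.

Here, however, the dilution starts from a concentrate and ends at 390 mM acid and 74 mM KOH, which is ordinary full strength. Substitution gives 1.1 × 390 − 74 ≈ 355 mM, or about 60 g/L of cells. This exceeds the target even before counting later base additions. The engineer can approve the sheet unchanged, with ammonia control and routine product checks.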